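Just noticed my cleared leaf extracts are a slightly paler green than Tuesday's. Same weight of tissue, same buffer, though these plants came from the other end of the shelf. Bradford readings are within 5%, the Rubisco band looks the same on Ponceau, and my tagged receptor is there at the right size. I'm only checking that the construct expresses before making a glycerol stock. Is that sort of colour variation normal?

Yes, that's normal. Chlorophyll content varies with light and leaf age, so plants from opposite ends of a shelf often give slightly different shades. The colour also depends on how much chloroplast membrane stays in the supernatant after spinning.

Your Bradford and Ponceau show that you extracted comparable protein, and the tagged band at the right size shows that the construct expresses, so go ahead and make the stock.

Mix a fresh overnight culture of the same clone you infiltrated with an equal volume of sterile 50% glycerol and freeze it at −80 °C, ideally with a second tube as a backup.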